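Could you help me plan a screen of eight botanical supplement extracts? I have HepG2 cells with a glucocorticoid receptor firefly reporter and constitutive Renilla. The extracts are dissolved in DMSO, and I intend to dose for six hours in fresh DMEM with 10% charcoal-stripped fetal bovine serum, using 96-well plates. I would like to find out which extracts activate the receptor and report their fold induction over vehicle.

The deciding detail is that your reporter reads the glucocorticoid receptor. Fresh medium is a problem in similar screens of the aryl hydrocarbon receptor (AhR), where even light-shielded DMEM can produce a few hundred times the signal seen in PBS, and fetal serum reduces it by an unpredictable amount. Short AhR exposures are therefore better done in PBS or pure adult human serum, a choice that can itself reorder agonists.

That background comes from AhR activation, which your construct does not report. Charcoal stripping already depletes the serum steroids relevant to your receptor, so go ahead in the medium you proposed.

1. Plate the cells a day ahead in medium containing the stripped serum, using the same density throughout.
2. Try a dilution series of each extract with a viability measurement, and choose several non-toxic concentrations.
3. Make up the treatments in your fresh medium, holding DMSO constant, for example at 0.1%.
4. Assign at least three wells to each dose, to vehicle, and to 100 nM dexamethasone as a positive control. Put both controls on every plate.
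5. Replace the overnight medium with 100 µL of treatment per well, and incubate for six hours at 37°C in your usual CO₂ incubator.
6. Inspect the cells, lyse them, and read both luciferases.
7. Calculate firefly/Renilla for each well, and divide by that plate's mean vehicle ratio. Look at the raw readings too, because falling Renilla can make a toxic extract appear active.
8. Repeat on separate days, and follow up extracts that give reproducible, dose-dependent increases. Test whether the antagonist mifepristone reduces their signal, and measure an endogenous target such as FKBP5 mRNA.

Report the fold inductions with their doses and variation between days. They will describe activity in these cells, without establishing what the supplements do in people.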